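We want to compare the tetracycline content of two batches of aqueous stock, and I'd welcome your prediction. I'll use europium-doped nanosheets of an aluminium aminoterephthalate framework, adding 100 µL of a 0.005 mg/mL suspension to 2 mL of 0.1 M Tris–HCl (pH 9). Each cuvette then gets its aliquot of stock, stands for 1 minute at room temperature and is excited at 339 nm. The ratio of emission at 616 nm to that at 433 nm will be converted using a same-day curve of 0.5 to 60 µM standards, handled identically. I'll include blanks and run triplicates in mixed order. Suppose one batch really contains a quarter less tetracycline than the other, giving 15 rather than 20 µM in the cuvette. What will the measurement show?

Your cuvette holds only about 0.24 µg/mL of probe, which means roughly 0.1 µM europium or less against 15 to 20 µM tetracycline. That raises the possibility of saturation, but excess drug alone does not imply it, since occupancy depends on affinity and free concentration. Tetracycline also dims the blue band, which adds to the ratio's response. The curve would have to be nearly flat around 15 to 20 µM to hide the difference, and your standards would show that directly.

Binding might be incomplete at one minute, but thin sheets offer accessible sites and europium exchanges ligands quickly. Even if the signal is still rising, identically timed standards capture the same stage. A five-second timing error would shift even a linearly rising signal by only about 8%, and much less near a plateau, compared with your 25% difference. Tetracycline degradation at pH 9 is negligible over a minute.

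I expect the weaker batch to give a lower 616/433 ratio and to read about 15 µM against 20 µM, or a quarter less. The raw ratio need not fall by exactly a quarter, so convert it using the curve's actual shape and keep the timing consistent.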